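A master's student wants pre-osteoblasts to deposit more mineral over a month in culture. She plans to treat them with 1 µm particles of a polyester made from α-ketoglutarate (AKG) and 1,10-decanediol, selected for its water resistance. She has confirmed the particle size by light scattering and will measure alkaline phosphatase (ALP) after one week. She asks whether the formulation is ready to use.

**What could go wrong?** ALP may fall. The cells engulf the particles, which release poorly tolerated decanediol alongside AKG. Such particles can also aggravate macrophage inflammation.

**What should she change first?** She should choose her diol for tolerability rather than slow hydrolysis. Equimolar 1,8-octanediol and AKG, stirred at 120 °C under vacuum for 36 hours, give a polyester whose particles favor differentiation.

**How can she confirm the choice?** Evidence is limited, so her finished particles must beat untreated, diol-only and size-matched PLGA controls on ALP and mineralization. Testing free diol alone can falsely reassure.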